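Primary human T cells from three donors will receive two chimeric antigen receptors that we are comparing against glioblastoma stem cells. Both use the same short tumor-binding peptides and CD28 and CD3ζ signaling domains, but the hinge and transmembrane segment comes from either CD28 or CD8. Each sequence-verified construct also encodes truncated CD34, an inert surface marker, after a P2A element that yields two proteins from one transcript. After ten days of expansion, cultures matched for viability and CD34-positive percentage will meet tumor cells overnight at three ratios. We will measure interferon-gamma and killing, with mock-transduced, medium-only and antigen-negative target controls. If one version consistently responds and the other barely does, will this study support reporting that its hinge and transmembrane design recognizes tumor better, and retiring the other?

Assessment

Matching on CD34 tells you that similar fractions of cells carry and translate each construct. P2A separation is usually efficient, and both constructs share it, so that step is unlikely to explain a nearly all-or-none difference. After translation, however, the two proteins go their own ways. CD34 can reach the surface normally while the receptor misfolds, stays in the endoplasmic reticulum or is rapidly removed. Hinge and transmembrane segments influence all of those fates, and they are exactly what you are changing.

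That effect could be large. Chimeric receptors generally need hundreds to thousands of surface copies for a strong response. If one version displayed ten thousand per cell and the other a hundred, you could see vigorous killing beside almost none, with identical CD34 percentages and equally good binding by each receptor. Your three ratios would not resolve this, because adding cells does not lift any one of them over its activation threshold. A real difference in hinge reach or signaling is also plausible with short peptides, but it would give the same readout.

Donor variation worries me less. Interferon output can differ severalfold between people, but each donor receives both constructs, so that variation largely cancels. Nonspecific killing, including reactions to mismatched tumor HLA, should appear in the mock-transduced cultures, while the medium-only and antigen-negative controls would expose activation without antigen. None of those controls, though, distinguishes a receptor that works poorly from one that never reached the surface.

As it stands, the study would show that one construct works better, but I am confident it would not establish better tumor recognition. Before reporting that or retiring either design, stain intact cells for the receptor itself, using a reagent against the shared peptide region, and compare intensity among CD34-positive cells. Comparable surface levels would support a functional advantage for the winning design, whereas a scarce receptor would point to an expression problem that may be fixable.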